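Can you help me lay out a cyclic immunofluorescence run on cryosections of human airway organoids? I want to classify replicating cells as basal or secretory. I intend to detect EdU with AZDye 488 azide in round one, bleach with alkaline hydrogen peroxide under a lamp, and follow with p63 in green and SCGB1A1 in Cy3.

First test whether green empties, since leftover EdU could masquerade as p63. This clicked dye withstands two borohydride treatments in mouse intestinal paraffin sections, though peroxide on organoids may behave differently.

Image one clicked section with a peroxide-bleachable label in another channel. Bleach, then reimage that field without restaining, at both EdU and p63 settings. If the control label lingers, repeat with fresh bleach.

Keep p63 in green if EdU-positive nuclei match their negative neighbors at p63 settings. Otherwise, give p63 another color.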